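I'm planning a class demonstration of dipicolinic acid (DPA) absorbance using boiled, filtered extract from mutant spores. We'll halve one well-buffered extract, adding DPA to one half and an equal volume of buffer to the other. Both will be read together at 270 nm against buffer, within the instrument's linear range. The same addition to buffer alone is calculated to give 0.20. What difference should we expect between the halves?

Dilution is the first worry people raise, but both halves gain the same volume.

You are also reading a complex sample through a channel that things other than your target can affect. Blood does this in brain imaging, where its absorption of light can mimic changes in a calcium indicator. Likewise, spores with negligible DPA can yield high A270 even unboiled, and so falsely match wild type.

That misleads when you interpret the total as DPA, or compare samples whose backgrounds differ. Your extract may well have plenty of background, but both halves contain the same amount, and you want only their difference.

Expect about 0.20, since absorbances add in the linear range. Keep the buffer blank, read the two halves, and subtract the lower value from the higher. The difference represents the DPA you added.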